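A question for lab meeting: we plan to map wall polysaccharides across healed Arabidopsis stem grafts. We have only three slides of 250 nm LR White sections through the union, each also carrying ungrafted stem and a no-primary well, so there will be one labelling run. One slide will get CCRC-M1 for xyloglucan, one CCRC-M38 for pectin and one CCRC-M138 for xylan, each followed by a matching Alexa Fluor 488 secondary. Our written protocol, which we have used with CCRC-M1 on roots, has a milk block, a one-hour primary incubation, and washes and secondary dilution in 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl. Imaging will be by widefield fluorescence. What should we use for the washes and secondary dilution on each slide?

There are three slides and one run, so the buffer cannot be optimised first. The written one has worked with CCRC-M1 on roots, and what changes now is the tissue and two of the antibodies.

The conspicuous ingredient is 500 mM NaCl, roughly three times the usual saline concentration. It weakens nonspecific electrostatic sticking, but could also strip an antibody whose binding depends heavily on charge. CCRC-M138 recognises a neutral xylan backbone, so I have little concern there. CCRC-M38 recognises de-esterified homogalacturonan, which is charged and deserves more thought. However, a charged target does not by itself imply salt-sensitive binding, since hydrogen bonding and shape also contribute. Lowering the salt would exchange a speculative loss of signal for possible background on acidic walls.

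Phosphate and sodium could disturb calcium-linked pectin, but these walls are embedded in resin, so substantial extraction seems unlikely. Nor is this an antibody that needs added calcium to create its epitope.

Brightness will vary between slides with affinity and epitope access, whatever the buffer. The meaningful comparison is union against ungrafted stem on the same slide, where both receive identical washes.

Those tissues do differ in more than polysaccharides. The union may contain collapsed cells, wound phenolics and new lignified xylem, which can fluoresce in the green channel or trap antibody. High salt should, if anything, reduce the trapping. It will not remove autofluorescence, and a blank containing only ungrafted stem would underestimate that signal.

I would use the written buffer, 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl, for the washes and secondary dilution on all three slides. My one precaution is to ensure that each no-primary well includes union tissue, imaged at the same exposure as its labelled neighbours. I am very confident for CCRC-M1 and fairly confident for the other two, where good labelling remains an expectation until the run is done.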